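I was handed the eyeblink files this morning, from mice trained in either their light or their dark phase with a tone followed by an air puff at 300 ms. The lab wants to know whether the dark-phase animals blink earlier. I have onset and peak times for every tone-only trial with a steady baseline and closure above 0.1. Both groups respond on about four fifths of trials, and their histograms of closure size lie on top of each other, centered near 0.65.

Could a timing gap here just be a learning gap? That happens when one group learns poorly, because small, randomly timed lid movements that clear 0.1 then make up more of its detections and distort both onset and peak. I would need each trial's amplitude in the model in that case. But these groups respond equally often and equally strongly, so neither should carry a larger share of stray movements. I'll compare them directly with `latency ~ group + factor(session) + (1|mouse) + (1|mouse:session)`, once for onset and once for peak, and report confidence intervals.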